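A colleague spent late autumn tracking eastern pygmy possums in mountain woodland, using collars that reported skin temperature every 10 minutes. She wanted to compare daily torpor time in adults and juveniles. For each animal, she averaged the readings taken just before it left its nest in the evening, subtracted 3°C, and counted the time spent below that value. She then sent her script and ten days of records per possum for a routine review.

Animals that use torpor heavily can have cold skin for days, even as they set out to feed. Her reference may therefore be too low, hiding torpor, and the mode could be too. She should pool each possum's readings and set its threshold 3°C below their 80th percentile. She must then confirm on each plot that this percentile lies among clearly warm values, which requires over roughly a fifth of the record to be warm. Otherwise, the durations are only lower bounds. This working rule comes from bats and is physiologically unvalidated.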